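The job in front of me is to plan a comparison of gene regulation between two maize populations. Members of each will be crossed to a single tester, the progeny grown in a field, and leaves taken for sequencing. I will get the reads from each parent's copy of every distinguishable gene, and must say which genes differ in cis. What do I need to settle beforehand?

Above all, I need to settle which plant gets sampled when and where. I'd like to think two alleles in one nucleus make that irrelevant, but division removes only a shared multiplier. Across some 90 minutes of morning sampling, total expression moves at most genes, and the allelic ratio moves at hundreds. I can't say whether that reflects the hour, local conditions or leaf stage, so the populations must be matched in both time and place.

That means randomised blocks of adjacent pairs, one member from each population, sampled as we reach them. My sheet needs columns for order, time, team and position.

After the usual reference-bias filters, which will leave the trend in place, I'll plot population against order and position. Given overlap, I'll regress log2(non-tester/tester) on population, block, team, each team's cubic in order and the design covariates, with precision weights from the counts. I'll tally order-associated genes beside population-associated ones.

Back-to-back sampling would leave me a confounded result and a repeat to organise, so I'm fixing the paired map first.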